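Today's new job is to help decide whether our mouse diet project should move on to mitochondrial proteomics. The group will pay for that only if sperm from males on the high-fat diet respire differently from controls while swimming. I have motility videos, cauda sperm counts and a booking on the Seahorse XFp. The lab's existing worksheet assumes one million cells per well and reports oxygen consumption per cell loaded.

I should run about 8 × 10⁶ free-swimming sperm in each uncoated 200 µl well and rewrite the worksheet's denominator. The probe closes off only 2 µl, so our customary million would put just 10,000 cells under it. A real diet effect could vanish into background noise, and we would drop the proteomics for the wrong reason. Eight million puts about 80,000 there without tethering them.

My instinct says that 40 million per ml will turn hypoxic. However, the oxygen used during a reading comes back during mixing and waiting, and I can expect roughly 50 minutes of stable basal rates. Support for this load is limited to one strain and instrument model, so I will inspect both diet groups for complete oxygen recovery and a flat baseline.

I will average cycles three through six, then mix every well and count 10 µl. The worksheet must divide each rate by (sperm per µl × 2 µl). That removes a roughly hundredfold underestimate and keeps unequal handling losses from posing as a diet effect.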